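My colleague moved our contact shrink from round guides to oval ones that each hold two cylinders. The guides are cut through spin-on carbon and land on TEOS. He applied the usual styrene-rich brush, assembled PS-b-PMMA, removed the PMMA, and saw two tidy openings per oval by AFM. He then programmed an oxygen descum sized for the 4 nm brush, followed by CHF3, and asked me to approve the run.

The walls are carbon, but the floor is oxide. That brush can turn the walls PS-wetting while TEOS still prefers PMMA. Instead of anchoring the cylinders, such a floor draws down a separate PMMA layer, and the attached PS forms a plug above it. AFM would show openings even over tens of nanometers of polymer, which his descum would not clear. Because thickness depends on geometry, he should measure it in these ovals by cross-sectional TEM. He can then run directional oxygen for that thickness divided by the in-hole rate, plus overetch, provided the mask will last.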